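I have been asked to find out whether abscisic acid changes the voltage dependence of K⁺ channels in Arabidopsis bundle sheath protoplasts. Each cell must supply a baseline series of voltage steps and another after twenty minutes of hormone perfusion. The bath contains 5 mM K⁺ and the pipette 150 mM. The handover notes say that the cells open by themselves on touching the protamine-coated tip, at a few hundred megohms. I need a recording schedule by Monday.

These cells go whole-cell before any gigaseal exists. Held near −70 mV, they often develop a growing inward current and die, which would cost me the paired comparison. I'll therefore command 0 mV before contact and let the current fall and level off, usually within ten minutes, then check resistance with small steps. I'll stay there during perfusion and for 20–30 seconds between pulses. K⁺ channels remain open, so I'll skip leak subtraction. This advice comes from one laboratory, so I'll first confirm that untreated cells last the whole schedule.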